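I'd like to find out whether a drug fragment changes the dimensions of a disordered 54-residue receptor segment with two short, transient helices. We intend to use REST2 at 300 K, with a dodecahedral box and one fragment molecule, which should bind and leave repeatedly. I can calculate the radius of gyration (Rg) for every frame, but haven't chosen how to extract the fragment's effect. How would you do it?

Repeated binding seems to offer a free control in the intervals between events. But intervals selected by the absence of an event needn't resemble a world in which it never happens. They may hold mostly the states it disfavours, and sample those badly.

Your fragment could collect compact conformations and leave extended ones in the gaps, so that it appears to contract the segment. This is probably why unbound frames can run about 1 Å above the true ligand-free size, even in apparently converged simulations. The offset varies by system, but can make up the whole apparent compaction.

Use a separate ligand-free (apo) run as your reference, matching force field, box, temperature ladder and approximate length. In the unscaled replica of the fragment run, count a frame as bound if any protein and ligand heavy atoms are within 6 Å. Report bound minus apo Rg, combining blocking errors in quadrature, and state any mismatch between unbound frames and apo.

Then calculate Sα, a smooth count of helical six-residue windows, and plot −RT ln P(Rg, Sα) for the bound and apo ensembles. Compare their populations in the compact helical region, which can fill up with no detectable change in mean Rg.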